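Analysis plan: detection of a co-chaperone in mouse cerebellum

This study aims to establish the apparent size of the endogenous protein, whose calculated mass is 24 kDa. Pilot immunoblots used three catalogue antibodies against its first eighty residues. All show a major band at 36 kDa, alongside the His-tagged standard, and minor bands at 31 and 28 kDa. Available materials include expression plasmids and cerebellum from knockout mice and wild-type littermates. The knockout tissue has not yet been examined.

All three bands will be evaluated individually. Intensity, supplier agreement and alignment with the standard will not determine identity, because overlapping immunogens can yield a common off-target and tags can cause unexpectedly slow migration. A minor, faster band may be the co-chaperone.

After confirming transcript loss, we will compare equally loaded knockout and littermate lysates using every antibody, including an added C-terminal one. Assignment will require loss in the knockout, detection through both regions and migration consistent with untagged protein expressed in cells. If no band qualifies, we will report sizes only.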